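Stress can strip a cell of the signal by which we recognise it, so that a tally misses the cells that changed most. Two things I read today share this problem.

Cells fused by a fluorescent reporter virus go dark as they die, though some stay attached. Scored by glow alone, they pass as uninfected. Untreated wells, where infection is furthest along, probably suffer most, which could hide an antiviral's benefit.

Neutrophils, meanwhile, release myeloperoxidase during even gentle isolation. An analyser that identifies them by this enzyme files some as monocytes, and so reports a shortage of cells that are still in the tube. A stained slide gives the proper composition.

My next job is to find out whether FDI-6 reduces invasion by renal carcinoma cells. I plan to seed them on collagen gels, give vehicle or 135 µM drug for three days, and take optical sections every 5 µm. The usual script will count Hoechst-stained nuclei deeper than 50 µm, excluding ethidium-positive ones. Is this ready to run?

I would be locating treated cells by one label, and a cell that loses its label has no recorded position at all. An invader without Hoechst signal is my dark fused cell or my pale neutrophil. I could credit the drug with stopping cells that had actually invaded, while one fragmented nucleus might register as several invaders. The virologists can turn to a nuclear stain for rescue, but I need something else.

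This exposure can leave roughly half the cells without a Hoechst-visible nucleus. Nobody knows why, and I can't rely on ethidium to reveal them. I'll therefore stain with 2 µM calcein-AM for 30 minutes and take depths from bodies segmented without nuclear seeds. I'll drop the roundness filter, since affected cells can be thin, and check transmitted light for dim ones. Each body gets one row, and I'll report invasion alongside the fractions with absent and fragmented nuclei.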